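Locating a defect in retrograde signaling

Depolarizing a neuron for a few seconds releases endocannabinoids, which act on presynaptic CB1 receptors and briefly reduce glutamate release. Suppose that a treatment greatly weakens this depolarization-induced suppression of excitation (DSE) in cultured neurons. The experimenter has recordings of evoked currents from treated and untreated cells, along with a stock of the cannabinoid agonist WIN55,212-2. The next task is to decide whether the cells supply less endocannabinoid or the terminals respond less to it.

Test the receptor with its endogenous agonist, 2-AG, and a partial agonist such as THC before declaring it intact. WIN can retain both its maximum and its EC50 despite a loss of CB1 function that nearly abolishes DSE. The likely reason is receptor reserve: a high-efficacy agonist needs only a small fraction of the receptors, whereas a partial agonist needs most of them.

1. Apply roughly 0.1–10 µM 2-AG to treated and control sister cultures, thereby bypassing synthesis. Expect a control EC50 near 0.4 µM, and adjust the range until both curves plateau.
2. Apply roughly 0.01–1 µM THC while stimulating at 0.1 Hz. Faster stimulation weakens inhibition by partial agonists.
3. Run WIN as a comparator, ideally at the same rate.
4. Calculate inhibition as 100 × (1 − drug amplitude/baseline amplitude). Fit logistic curves and compare EC50 and maximum. If responses are too small to fit, use two-way ANOVA across shared concentrations.
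5. If 2-AG is less effective, repeat a submaximal concentration after blocking its breakdown with 1 µM JZL184. Prolonged DSE confirms the block, and a persisting deficit argues against faster degradation.
6. Check specificity at adenosine A1 receptors, using the partial agonist capadenoson at 30 nM and the full agonist cyclopentyladenosine at 10 nM.

Weaker 2-AG and THC responses indicate impaired CB1 signaling even when WIN acts normally. Normal responses to all three point toward endocannabinoid supply.

Describe a deficit as reduced function rather than fewer receptors. Simple receptor loss should also shift WIN's curve rightward, so ligand-specific coupling changes remain possible. Examine inhibitory synapses separately, since they can carry much more CB1 and may be spared. The evidence for this pattern is limited and laboratories report mixed results, so check it by comparing the three agonists in your own preparation.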